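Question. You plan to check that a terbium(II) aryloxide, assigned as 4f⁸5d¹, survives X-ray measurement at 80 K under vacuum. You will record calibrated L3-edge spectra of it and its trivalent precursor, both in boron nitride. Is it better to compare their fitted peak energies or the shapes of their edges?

Model answer. A fitted energy reduces each compound to one number, and distinct substances become indistinguishable when such numbers nearly match. Thus a sugar chain extended with both neutral and charged units can leave an ion-exchange column with its starting material, concealing the reaction.

Reduction may be similarly concealed here. A 5d electron will probably lower the peak by 1 eV at most, making surviving Tb(II) look oxidized.

Shape is more promising. Trivalent tris-cyclopentadienyl complexes show a second-derivative minimum 2–3 eV below the peak, which their 4fⁿ5d¹ products lose. Aryloxides may differ, so add a 1:1 mixture and process all three spectra identically. Accept the minimum's absence as qualitative evidence of survival only if the precursor shows it reproducibly and the mixture shows it weakened, at comparable noise.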